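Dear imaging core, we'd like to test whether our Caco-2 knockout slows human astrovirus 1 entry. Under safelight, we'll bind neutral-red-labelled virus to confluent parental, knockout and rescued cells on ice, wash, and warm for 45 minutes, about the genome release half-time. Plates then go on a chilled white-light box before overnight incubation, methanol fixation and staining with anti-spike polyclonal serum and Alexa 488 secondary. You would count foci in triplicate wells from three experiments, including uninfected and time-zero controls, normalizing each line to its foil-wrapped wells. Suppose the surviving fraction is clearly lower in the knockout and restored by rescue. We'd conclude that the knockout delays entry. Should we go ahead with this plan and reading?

Your reading depends on what survives the light. Neutral red damages the genome while the two remain together inside the capsid, so virus that has released its RNA becomes resistant. Slower entry should therefore lower survival, and illuminating near the release half-time gives good sensitivity. Chilling the light box limits further entry during exposure.

A knockout could also reduce attachment, replication or antigen production. Those effects should apply to both illuminated and foil-wrapped wells of the same line, so your normalization largely cancels them. Incomplete inactivation or poorly labelled virus would raise the background, but the time-zero controls would reveal that. Rescue makes an unrelated clonal difference unlikely, which is useful in a line as heterogeneous as Caco-2.

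Secondary spread overnight is a small concern, because astrovirus progeny need extracellular protease activation, normally supplied as trypsin, to become efficiently infectious. Limited local spread would also mostly enlarge existing foci. On the imaging side, methanol can disrupt individual spike epitopes, but a polyclonal serum should tolerate that, and newly made capsid protein should far outshine residual inoculum. The little neutral red left after washing and methanol fixation is unlikely to interfere with Alexa 488 counting.

The assay measures progress from bound virus to genome release, so it will not distinguish slower internalization from slower trafficking or uncoating. Your conclusion does not require that distinction, since all three fall within entry.

Please go ahead as planned. I am fairly confident that a clearly lower surviving fraction in the knockout, restored by rescue, would support delayed entry, with little risk that these alternatives explain it.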